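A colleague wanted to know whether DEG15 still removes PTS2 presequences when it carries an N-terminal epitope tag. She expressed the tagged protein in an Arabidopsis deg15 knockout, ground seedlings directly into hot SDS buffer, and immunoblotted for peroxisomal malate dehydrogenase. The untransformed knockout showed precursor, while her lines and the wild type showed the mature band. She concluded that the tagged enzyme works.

Her conclusion is sound. Mature malate dehydrogenase misleads when the precursor is incubated with a protease in vitro, because even nonspecific enzymes cut its junction correctly. Such assays need thiolase and citrate synthase precursors to decide the matter. Here, however, cleavage happened inside living seedlings, where it depends on DEG15, as the precursor in her knockout lane confirms. The return of the mature band can be read in the ordinary way, as complementation. She can go ahead and use the tagged lines.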